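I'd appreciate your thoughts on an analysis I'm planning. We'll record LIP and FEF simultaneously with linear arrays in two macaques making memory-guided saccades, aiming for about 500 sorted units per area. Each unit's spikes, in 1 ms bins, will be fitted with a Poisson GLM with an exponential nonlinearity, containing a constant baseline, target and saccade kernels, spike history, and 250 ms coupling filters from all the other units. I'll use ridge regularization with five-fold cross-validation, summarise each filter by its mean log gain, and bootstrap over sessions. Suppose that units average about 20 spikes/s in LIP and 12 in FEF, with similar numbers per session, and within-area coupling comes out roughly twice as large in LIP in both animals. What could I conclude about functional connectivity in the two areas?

Let's first ask whether 20 versus 12 spikes/s could create the difference. With an exponential nonlinearity, the baseline absorbs each unit's overall rate, and coupling is a proportional change per spike. Faster firing therefore doesn't automatically inflate log gain, and similar unit counts keep the models comparable.

Ridge could reintroduce rate, because information per pair scales roughly with the product of the rates, about 2.8 times higher in LIP. But to turn equal coupling into a twofold gap, a shared penalty would have to shrink FEF weights to about a fifth of their size. A typical session gives tens of thousands of spikes per unit, and with smooth filters the mean is well constrained, so that seems unlikely. Refitting with LIP thinned to 12 spikes/s would check it cheaply.

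We also have shared input, including slow fluctuations that the task kernels miss. That counts towards functional coupling, but limits what we can say about mechanism.

So, provided the session bootstrap supports the difference, we can conclude that within-area functional coupling is stronger in LIP than FEF in both animals during this task, roughly twofold in log gain per spike. That describes statistical dependence, and doesn't establish stronger synaptic connections.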